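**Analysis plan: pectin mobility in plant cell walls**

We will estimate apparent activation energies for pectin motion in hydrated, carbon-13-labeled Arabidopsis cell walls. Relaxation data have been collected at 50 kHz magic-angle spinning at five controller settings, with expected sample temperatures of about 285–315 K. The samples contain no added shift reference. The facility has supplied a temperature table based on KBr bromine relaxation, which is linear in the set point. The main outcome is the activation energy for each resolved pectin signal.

**Rationale.** The temperature span will be verified before any fitting. Near 300 K, ⁷⁹Br T1 varies by only about 0.5% per kelvin, and its calibration ends around 296 K. It can depart from the KBr shift scale by roughly 10 K and make a span half again too wide, lowering activation energies by about a third. Tracking the controller is no safeguard, since the sample's offset may vary. Findings across laboratories are mixed, so we will test this on our equipment.

**Measurements.** Standards will be run at all five settings, at 50 kHz and the original gas flows. All temperatures are in kelvin.

1. We will remeasure KBr T1, in seconds, and solve T1 = 0.0145 + 5330/T² + 1.42×10⁷/T⁴ + 2.48×10⁹/T⁶.
2. We will record the ⁷⁹Br shift in ppm, correct for field drift, and apply T = T_ref − (δ − δ_ref)/0.025. The reference will be taken at a known temperature under slow spinning.
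3. Because the walls lack internal DSS for referencing water, neat methanol in a sealed rotor will provide the independent scale. Its hydroxyl–methyl separation Δ, in ppm, gives T = 409.0 − 36.54Δ − 21.85Δ² over about 180–330 K.

**Decision rule.** Absolute values and spans will be compared separately. Methanol will be adopted if either KBr method reproduces its span within 2 K, and an outlying scale will not be averaged in. If no pair agrees, we will fit on all three scales and present the range of activation energies. Any estimate resting solely on the facility table will be labeled provisional.

**Reporting.** We will state the chosen thermometer and all discrepancies, which apply only to this setup. We will also note that external standards miss radiofrequency heating in the wet walls.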